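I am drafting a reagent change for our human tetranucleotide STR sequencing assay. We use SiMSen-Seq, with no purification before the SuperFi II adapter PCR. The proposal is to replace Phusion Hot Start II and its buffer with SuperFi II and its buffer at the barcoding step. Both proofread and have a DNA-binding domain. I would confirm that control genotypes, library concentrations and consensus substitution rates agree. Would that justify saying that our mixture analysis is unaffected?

It would not. All three checks could pass while your mixture analysis gets worse. In this assay, the proposed switch roughly doubles n−1 stutter, the reads that are one repeat short. Consensus removes about two thirds of stutter with either system, leaving the ratio between them about the same on average. Your present filters could then pass artefacts as minor alleles, and raising them would hide some real ones.

Single-source genotypes tolerate that much stutter, and concentration does not reveal it. Substitution rates should look good with both products, but they reflect misincorporation, whereas stutter reflects strand slippage. I would rewrite the validation as follows.

1. Make the full Phusion package your reference. Use 0.1 U enzyme in 10 µL of its 1X buffer, with 0.2 mM dNTPs, 2.5 mM MgCl₂, 0.5 M L-carnitine and each primer at 40–100 nM.
2. Prepare replicate reference and candidate reactions, all with 1 ng of the same known single-source DNA.
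3. After 3 min at 98 °C, give four cycles of 10 s at 98 °C, 6 min at 59 °C and 30 s at 72 °C, followed by another 30 s at 72 °C.
4. Carry 8 µL of each into a 25 µL, 27-cycle SuperFi II adapter PCR, using one master mix throughout.
5. Calculate stutter relative to the parent allele at each locus, for raw and consensus reads. The reference should average near 5% and 1–2%, respectively. Also calculate the fraction of reads assigned to STRs.
6. Record the lots and recheck new ones. SuperFi II's consensus stutter can vary between laboratories, possibly because lots differ.

Make comparable stutter and adequate STR yield the acceptance criteria, and keep barcoding with Phusion unless a replacement meets both.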